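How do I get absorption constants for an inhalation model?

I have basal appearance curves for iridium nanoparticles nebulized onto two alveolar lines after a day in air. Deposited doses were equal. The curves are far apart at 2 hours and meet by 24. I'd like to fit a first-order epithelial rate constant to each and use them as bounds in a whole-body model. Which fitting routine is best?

First measure each line's surface liquid, because a deeper layer dilutes particles and lengthens their path, and your fit would charge any resulting delay to the epithelium. Pipette it from unrinsed spare inserts at exposure age. Depth (µm) is 10 × volume (µL) / area (cm²), plus whatever nebulization adds. Layers under about 10 µm need confocal imaging. Then repeat the exposure, assaying apical rinses separately from cells. If particles linger in the deeper layer, equalize depths and recheck integrity before fitting. The effect is unproven, and no validated correction exists.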